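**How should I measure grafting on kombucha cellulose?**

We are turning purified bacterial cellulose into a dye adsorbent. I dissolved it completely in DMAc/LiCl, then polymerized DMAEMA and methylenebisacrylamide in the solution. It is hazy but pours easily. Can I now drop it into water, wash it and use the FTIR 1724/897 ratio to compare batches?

Hold off on the water. Your mixture may contain crosslinked PDMAEMA particles, around 30 µm across, which precipitating cellulose would trap. They never wash out and can multiply your ratio by ten or more.

Dilute fivefold with DMAc/LiCl, centrifuge for 10 minutes at about 1,450 × g, and filter the supernatant through a 10–16 µm frit. Then precipitate the filtrate, wash, dry and use its ratio as a relative index. Evidence for bacterial cellulose is thin, so compare an unseparated portion and confirm that the pellet lacks cellulose's 897 cm⁻¹ band.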